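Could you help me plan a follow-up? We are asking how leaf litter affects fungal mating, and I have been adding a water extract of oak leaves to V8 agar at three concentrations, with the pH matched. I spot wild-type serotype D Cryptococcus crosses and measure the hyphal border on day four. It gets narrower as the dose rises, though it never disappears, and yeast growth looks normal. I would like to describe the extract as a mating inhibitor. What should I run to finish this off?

Start by finding out whether the extract delays filaments or brings them forward. Crosses lacking a mating repressor can filament by about 8 hours yet have thinner borders later. An extract that relieved repression might likewise pass for an inhibitor.

1. Coat slides thinly with V8 agar containing each dose or water alone.
2. Prepare one equal mixture of partners, diluted so that cells lie apart while untreated crosses still filament. Tilt it across the slides, and spread each parent separately too.
3. Incubate at 26°C with uniform lighting, keeping the agar moist.
4. Examine at around 8–9 hours, when controls should have barely started, and again at 18 and 44.
5. At 100–200×, divide filaments by microcolonies in equally sparse interior fields. Log edges separately.

Call it inhibition if filaments come later and are fewer. If they come sooner and are more numerous, the extract stimulates filamentation despite the border.

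I am extrapolating from a mutant effect on which labs disagree, so check it with side-by-side spots and pheromone transcript measurements every 3 hours from mixing to 12 hours, plus 24.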